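When lengthening an integrated repeat in mouse embryonic stem cells, a Cas9-D10A nickase seems the natural choice, since it expands the C9orf72 G4C2 repeat while sparing the flanks. Yet an adjacent nick gives no detectable expansions at a 400-copy FXN GAA repeat or a 60-copy TCF4 CTG repeat. One adjacent double-strand break from wild-type Cas9 expands both. Cutting does not collapse the FXN tract: about nine in ten clones keep their length, and a few percent gain roughly 100–240 repeats. TCF4 gains stay below about 30 repeats.

At C9orf72, break-induced expansion depends at least partly on Rad51 and does not require Msh2. Don't assume the same for the triplet repeats. Out-of-register copying from the sister chromatid is a possible but unproven mechanism. Differences in secondary structure might explain why nicks fail at the triplet repeats, although guide or strand choice could instead be responsible.

At TCF4 and C9orf72, cutting contracts the tract at least as often as it expands it. Short C9orf72 tracts expand less often, and cutting downstream of a roughly 30-copy tract gives mostly contractions and deletions, with no detectable gains. When intact flanks matter, an upstream nick remains the right choice for C9orf72 tracts near 100 copies, including in one-cell mouse embryos, but expect modest gains and frequent mosaicism. Don't assume that the FXN yield carries over to other guides, starting lengths, repeated rounds or human cells.

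To lengthen an FXN or similar triplet repeat, follow these steps.

1. Use wild-type Cas9 with one guide. Cutting 13 bp downstream works at FXN, and 14 bp upstream works at TCF4. At other loci, try each side separately, as yields can differ severalfold.
2. Precomplex 122 pmol of Cas9 with 230 pmol of guide RNA and electroporate two million cells. Replate from feeders to gelatin after two days, and pick colonies ten days after electroporation.
3. Screen by PCR across the repeat beside parental DNA, and confirm longer products by long-read sequencing. Do not score a missing product as an expansion.
4. Sequence the flanks, since cutting leaves small indels in most C9orf72 clones and may do so elsewhere.

Results differ between labs, so check this in your own cells before scaling up. Size about 96 clones each after mock, wild-type Cas9 and D10A treatment, using the same guide for both enzymes. A rate of a few percent can be missed at that scale, so screen up to about 300 cut clones before abandoning a guide.

For large gains at an integrated FXN repeat, start with wild-type Cas9 rather than the nickase.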